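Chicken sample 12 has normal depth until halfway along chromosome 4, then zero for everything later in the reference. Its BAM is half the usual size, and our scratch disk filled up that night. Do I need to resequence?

Probably not. A sorted BAM is written in reference order, so a full disk would leave exactly this pattern. A sequencing shortfall would lower depth across the whole genome.

Run samtools quickcheck -v on the BAM and search that night's logs for "No space left on device". A missing end-of-file marker confirms truncation, but a pass doesn't clear it, because a later step can write a valid BAM from incomplete input.

The fix depends on what survives:

- If you have a complete earlier BAM, rerun from there. Its primary read count in samtools flagstat should match the number of reads given to the aligner.
- Otherwise, check the original FASTQs against the facility's checksums, or with gzip -t, and realign.
- If those are damaged or gone, ask the facility for another copy soon, as they may only keep data for a few months. You would only need to resequence if no complete copy exists.

Before rerunning, clear leftover sort files and free up about three times the size of a normal BAM. Move the bad BAM, its index and everything derived from it aside so the pipeline doesn't treat those steps as finished, and redo any joint calling that included sample 12.

Run samtools idxstats on the other samples from that night too, since a file truncated near the end is much easier to miss.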